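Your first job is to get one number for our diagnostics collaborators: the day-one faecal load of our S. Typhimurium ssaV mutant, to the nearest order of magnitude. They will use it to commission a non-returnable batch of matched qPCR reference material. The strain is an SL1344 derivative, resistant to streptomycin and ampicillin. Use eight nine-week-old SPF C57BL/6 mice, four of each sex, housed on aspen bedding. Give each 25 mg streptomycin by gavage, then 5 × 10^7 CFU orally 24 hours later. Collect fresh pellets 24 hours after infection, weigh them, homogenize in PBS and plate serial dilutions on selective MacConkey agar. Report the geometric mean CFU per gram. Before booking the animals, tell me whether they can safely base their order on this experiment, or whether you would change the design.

The mutation is my first concern, since ssaV loss disables the SPI-2 secretion system. That chiefly affects intracellular survival and systemic spread, though, and day-one growth in a streptomycin-treated gut lumen should not depend on it. Typical loads in this model are around 10^9 CFU per gram. Assuming about a gram of gut contents, the inoculum needs only four or five net doublings to get there, and even a 99% loss in the stomach adds just seven. Twenty-four hours is ample, so the load should be near a plateau and insensitive to dosing error. Residual streptomycin is no obstacle to a resistant strain.

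Are eight mice enough? Assuming a between-mouse standard deviation of 0.5 log, the 95% interval on the geometric mean is about 0.4 log either way. The scatter would have to reach 1.2 logs to make that a full order of magnitude, which would be unusual after pretreatment. Shared cages make my interval somewhat optimistic, but streptomycin removes much of the colonization resistance behind cage differences. I see no reason for sex or aspen bedding to shift the result tenfold. Inflammation can make pellets scarcer and wetter, but even 10 mg would hold around 10^7 CFU at the typical load, and the samples are weighed.

Then there is the use of a plate count to specify qPCR material. PCR also detects dead cells and the extra chromosome copies in growing ones. Replication might contribute twofold or so, in which case a tenfold gap would still require about 80% of the DNA-bearing cells not to form colonies. I have no reason to expect that in fresh pellets so early in colonization by a resistant strain, and the collaborators need only the right order of magnitude for the load.

I am confident that they can base their order on this experiment. I would book the eight mice and run it as designed.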